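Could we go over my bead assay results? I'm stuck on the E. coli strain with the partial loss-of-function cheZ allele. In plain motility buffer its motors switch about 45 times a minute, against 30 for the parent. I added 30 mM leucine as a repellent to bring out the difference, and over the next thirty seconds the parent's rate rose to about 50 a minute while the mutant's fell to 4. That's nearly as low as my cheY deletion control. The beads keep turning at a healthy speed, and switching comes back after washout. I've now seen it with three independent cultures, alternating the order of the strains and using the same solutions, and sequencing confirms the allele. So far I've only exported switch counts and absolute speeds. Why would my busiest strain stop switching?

Your mutant's motors are most likely stuck clockwise. Weak CheZ leaves CheY-P elevated, and leucine raises it further. Switching peaks when a motor spends about half its time in each direction, so the parent climbs toward that peak while the mutant starts near it and gets pushed past. The cheY deletion is quiet for the opposite reason, being stuck counterclockwise. Counts and absolute speeds can't distinguish the two.

Re-export your existing recordings with signed velocity, using the cheY deletion to define counterclockwise, and calculate each motor's clockwise fraction before, during and after leucine.

- If the mutant goes from roughly half to almost entirely clockwise, that confirms it. Its remaining switches should be brief counterclockwise excursions.
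- If it goes counterclockwise, which is much less likely, it is responding as though to an attractant. Leucine attracts through Tar as well as repelling through Tsr, so try another repellent, such as nickel.

If your export lacks direction, recover it from the bead's x and y positions. Check a few raw traces too, since smoothing can erase short reversals.

Next time, try 1, 3, 10 and 30 mM leucine and record for several minutes to capture adaptation. The mutant's clockwise bias should saturate at a lower dose than the parent's. Report bias as your main measure, with switching rate and dwell times alongside.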